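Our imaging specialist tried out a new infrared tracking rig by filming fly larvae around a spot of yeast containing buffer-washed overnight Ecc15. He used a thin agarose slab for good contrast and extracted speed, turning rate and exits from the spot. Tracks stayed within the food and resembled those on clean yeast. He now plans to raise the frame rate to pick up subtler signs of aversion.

The slab needs attention before the camera does. Larvae stay in this mixture on agarose yet soon crawl away on nutrient agar. Bacteria from an overnight culture seem to make their deterrent only after metabolism restarts, and being mixed with yeast is not sufficient. Faster filming cannot recover a missing stimulus.

He should cast the slab from LB or apple-juice agar, readjust the illumination, and let the spot stand on it for half an hour before introducing larvae. Filming it beside an agarose slab for at least 2.5 hours will show whether the surface explains the uneventful tracks.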